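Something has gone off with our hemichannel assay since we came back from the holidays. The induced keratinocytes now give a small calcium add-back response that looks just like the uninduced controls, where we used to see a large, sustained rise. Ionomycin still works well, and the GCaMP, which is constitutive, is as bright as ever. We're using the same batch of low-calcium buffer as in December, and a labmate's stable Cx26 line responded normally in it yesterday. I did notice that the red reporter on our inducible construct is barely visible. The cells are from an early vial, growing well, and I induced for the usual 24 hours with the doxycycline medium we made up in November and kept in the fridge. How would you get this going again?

My best bet is that the doxycycline has gone off after weeks in medium. The faint red reporter points to failed induction, while ionomycin, GCaMP and your labmate's result largely clear the cells' sensor and the buffer.

1. Make fresh doxycycline from powder, at 1 to 10 mg/mL in water. Filter it, freeze single-use aliquots at −20 °C in the dark, and dilute into medium on the day.
2. Compare no doxycycline, the November medium and fresh doxycycline at your usual dose (typically 0.1 to 1 µg/mL). Check the reporter at 24 hours using December's exposure settings. Seed assay dishes alongside, so you can run the add-back that day if the red returns.
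3. If fresh doxycycline fails too, suspect silencing or loss of the construct, especially if selection lapsed or only scattered cells turn red. Try a dose range up to 2 µg/mL for 48 hours, and test the stock on another inducible line if one is available. If that line responds, thaw another vial under selection, or sort for inducible cells.
4. If the red returns without the calcium response, check connexin expression and surface localization by immunostaining.

I'd expect fresh doxycycline to fix it. Treat any recent experiments using the November medium as potentially underinduced.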